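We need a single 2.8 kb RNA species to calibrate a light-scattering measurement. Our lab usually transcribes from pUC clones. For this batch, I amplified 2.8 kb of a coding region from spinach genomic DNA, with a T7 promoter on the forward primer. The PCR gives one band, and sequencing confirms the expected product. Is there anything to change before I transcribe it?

You can use it as it is. Redesign is called for when T7 would have to cross a pUC-type replication origin, where roughly half the transcripts can end early. Your template is a coding region copied from spinach genomic DNA, so it contains no plasmid origin. Confirm that the primer supplied the only T7 promoter, purify the amplicon, and run a small transcription. Treat with DNase and inspect it on a denaturing gel, since any sequence may have its own stops. If you see one 2.8 kb band, scale up.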